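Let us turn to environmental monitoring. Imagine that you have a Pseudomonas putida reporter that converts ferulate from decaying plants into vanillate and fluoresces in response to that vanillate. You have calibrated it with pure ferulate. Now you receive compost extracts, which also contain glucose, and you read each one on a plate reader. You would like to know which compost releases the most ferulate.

You might test glucose alone, see nothing, and move on. But that only tells you whether glucose switches the sensor on. It could still change how the cells take up or process ferulate.

Corynebacterium glutamicum ΔcatB shows why this matters. It cannot make muconate from quinate, and quinate alone leaves its muconate sensor at baseline. Yet a mere 0.1 mM makes the response to benzoate stronger. Knock out qsuB, which directs quinate carbon toward protocatechuate, and that extra response disappears.

Does your organism behave that way? One precursor pair in one host cannot tell us. You might find enhancement, suppression or nothing.

So choose an unsaturated ferulate dose and a glucose level matching your extracts. Run a blank, ferulate, glucose and the mixture, using independent cultures and tracking growth. Subtract the glucose reading from the mixture reading, then divide by ferulate minus blank, using per-cell fluorescence throughout. Independence gives you one. If the ratio differs beyond replicate scatter, your pure standard will mislead you. Retest at lower glucose levels, and check your compost ranking by chromatography.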